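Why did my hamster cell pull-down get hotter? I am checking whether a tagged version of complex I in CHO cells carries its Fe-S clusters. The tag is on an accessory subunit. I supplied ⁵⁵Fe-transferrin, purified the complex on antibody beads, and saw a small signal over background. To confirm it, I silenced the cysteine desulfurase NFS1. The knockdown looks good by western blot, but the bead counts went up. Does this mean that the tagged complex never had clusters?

Counts like these can arise because cells that lose core Fe-S synthesis act iron-starved. They import more label and pile it into mitochondria, where it probably forms aggregates that sediment with beads. If your true signal is threefold over background, tripling that background masks the loss of every cluster. Your result therefore does not show that clusters were absent, and subtracting an NFS1-depleted blank is not an established fix.

Change the knockdown target to the cluster-ligating subunits: NDUFS1, NDUFS7, NDUFS8, NDUFV1 and NDUFV2. The aim is to remove every binding site while leaving iron handling alone. Run an unrelated mitochondrial protein with the same tag in parallel.

First confirm that total lysate ⁵⁵Fe per milligram agrees across samples. Then divide bead counts by input protein and look for a decline toward the unrelated bait. Blot for bait and partners, since these knockdowns can also dismantle the complex.

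The evidence comes mainly from limited mitoribosome work, and other labs' outcomes vary. Check your own system by counting lysates and control beads with and without NFS1 silencing.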